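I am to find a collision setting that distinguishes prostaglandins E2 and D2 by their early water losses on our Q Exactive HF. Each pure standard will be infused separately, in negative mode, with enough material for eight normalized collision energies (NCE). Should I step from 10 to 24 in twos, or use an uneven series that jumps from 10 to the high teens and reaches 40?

The obvious concern with isomers is co-isolation, but separate infusions dispose of that.

I am less sure about spending so much near the bottom of a control's range. Software can accept a smaller number without the hardware delivering a smaller dose, and then several apparent conditions are really one.

Here the number is NCE and the dose is collision energy. In the even series, 10, 12, 14, 16 and 18 could all return one spectrum. I would have four distinct energies, too few for a four-parameter curve, and might decide that the isomers cannot be separated after barely exploring their fragmentation.

I couldn't deduce the boundary, but mediator curves on the HF are known often to be flat below about 18. A minimum applied energy would explain it, though that is unproven.

So I'll take the uneven series: 10, 18, 20, 22, 24, 27, 32 and 40. For each isomer, replicate scans at the first three come first. If 10 and 18 agree within scatter, nothing goes between them. If they differ, I'll move points lower, and if 20 matches too, I'll look higher. I'll compare the fitted curves only above both edges.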